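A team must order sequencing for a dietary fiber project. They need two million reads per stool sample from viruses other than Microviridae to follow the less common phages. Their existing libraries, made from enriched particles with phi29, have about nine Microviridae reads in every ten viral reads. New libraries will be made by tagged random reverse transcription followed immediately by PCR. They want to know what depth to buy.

Most people would assume that Microviridae fade once phi29 is gone and order little more than two million viral reads. Following the molecules gives a different answer.

A fragment amplifies when it has tags at both ends. Reverse transcriptase can add the first by extending tagged primer on single-stranded DNA, while duplex genomes remain mostly closed. Leftover primer can add the second during PCR. Its concentration is at most the original concentration times the transferred volume over the PCR volume, so 4 µl at 2.5 µM into 25 µl gives a workable 0.4 µM. Microviridae therefore need no separate second-strand reaction and may remain just as dominant, whatever their true abundance.

If v is the viral fraction of reads and m is the Microviridae fraction of those, N reads yield N × v × (1 − m) useful ones. Keeping m at 0.9 gives N = 20 million / v. Allowing for 0.95 doubles that.

This mechanism is plausible but unverified, and experience varies among labs. Measure v and m in several new libraries before ordering.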